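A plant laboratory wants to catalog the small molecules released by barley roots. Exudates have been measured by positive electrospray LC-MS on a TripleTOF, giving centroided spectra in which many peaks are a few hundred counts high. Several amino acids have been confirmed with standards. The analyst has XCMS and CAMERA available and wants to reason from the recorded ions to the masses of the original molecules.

Set centWave's `prefilter = c(0, 0)` before picking peaks, for the following reason.

A molecule of mass M gives [M+H]+ at M + 1.0073 and perhaps [M+Na]+ at M + 22.9892. Either peak alone is ambiguous, but a co-eluting pair 21.9819 apart indicates both ion types and hence M. CAMERA relies on such pairs.

Suppose the main ion has height H and its strongest companion has height fH. The default prefilter requires three scans of at least 100, so a pair needs H to be at least 100/f. If f is 0.1, compounds a few hundred counts high are detected yet receive no mass. Reducing `snthresh` cannot help, because it applies afterward.

It follows that companion survival is the proper test. List the amino acids' companions from raw spectra, and tighten thresholds only while they persist. Pairs must also share a group, so use `groupFWHM` and relax `groupCorr` if it separates them. Since H and f vary between setups, count correct masses with and without the prefilter, keeping unpaired features as tentative [M+H]+.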